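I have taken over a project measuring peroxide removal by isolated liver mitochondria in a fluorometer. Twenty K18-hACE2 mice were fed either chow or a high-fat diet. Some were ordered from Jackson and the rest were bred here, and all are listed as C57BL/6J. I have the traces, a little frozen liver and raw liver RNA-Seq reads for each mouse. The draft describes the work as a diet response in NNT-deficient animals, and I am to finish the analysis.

Nobody seems to have measured that deficiency. It comes from the strain name, yet K18-hACE2 was founded on C57BL/6J × SJL/J, and SJL/J has functional Nnt. A whole shipment could carry it, as could some of our own pups. NNT supplies NADPH for peroxide removal, so I need a genotype for all twenty before averaging traces.

PCR for both alleles would answer this directly. Since tissue is scarce and the reads are here, I will start with them.

1. I will take exons 2 and 9 from a full-length Nnt transcript. Numbering varies, so I must check that my exon 9 falls inside the deletion and my exon 2 is retained.
2. I will use BBDuk to search each mouse's raw reads for exact 31-base matches to each exon, scoring a pair once if either mate hits. The gene count table is no substitute, because the deleted allele is still transcribed and the reference genome is C57BL/6J.
3. Solid counts for both exons will mean that an intact allele is present. Plenty of exon 2 with no exon 9 will point to homozygous deletion. Sparse counts for both will mean unknown.
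4. Before believing a zero, I will multiply that mouse's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, then halve it to allow for a heterozygote. The result must be comfortably above five.
5. I will use the frozen liver for PCR to resolve borderline calls and zygosity.

Next I will record genotype separately from source and tabulate it against diet and source. If it varies independently, it becomes a covariate. If it tracks diet, I must report that the two cannot be separated. Even a clear difference between genotypes would not isolate Nnt, since other background variants may accompany it. The draft can call only confirmed deletion homozygotes deficient.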